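Where do the uncounted go? In a cell migration assay, cells cross a porous membrane, and those clinging underneath are counted. Over a day or more, some fall off, so a drug that weakens attachment can appear to stop movement. Counting the well beneath recovers them. Generally, a tally that requires staying put misses whatever leaves early.

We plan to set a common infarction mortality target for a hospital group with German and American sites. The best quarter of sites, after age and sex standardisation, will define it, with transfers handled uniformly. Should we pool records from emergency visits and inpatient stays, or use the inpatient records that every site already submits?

An inpatient tally requires patients to last until admission, so it can miss the fastest deaths. The ward corresponds to the membrane, and the emergency department to the well. American sites could set a target that looks attainable only because some deaths went uncounted.

Choose the pooled records. German hospitals normally bill deaths soon after arrival as inpatient stays, while American ones may bill them as outpatient visits. Unlike cells in the well, however, only some emergency patients should be added.

1. Identify deaths without admission that have infarction as the first diagnosis.
2. Add them to both deaths and cases wherever inpatient records omit them.
3. Leave out emergency patients sent home or transferred onward.
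4. Standardise the rates, and only then select the best sites.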